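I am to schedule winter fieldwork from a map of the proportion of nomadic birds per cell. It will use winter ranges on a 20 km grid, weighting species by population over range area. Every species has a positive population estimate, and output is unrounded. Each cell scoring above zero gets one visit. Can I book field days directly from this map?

A seasonal mismatch would be the obvious worry, but both ranges and visits are for winter.

I pause longer over range-wide figures standing in for local numbers. Rough weights can put more error into an average than they take out. With winter birds they probably let the wrong species dominate, and counting species equally usually matches ground counts at least as well. These proportions could be badly off.

But my schedule asks only whether a value exceeds zero. With every weight positive, that happens exactly when a cell's list includes at least one nomad. Equal weights would change the values and select the very same cells.

I'll keep the weighting as planned, list the nonzero cells, and book one visit to each.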